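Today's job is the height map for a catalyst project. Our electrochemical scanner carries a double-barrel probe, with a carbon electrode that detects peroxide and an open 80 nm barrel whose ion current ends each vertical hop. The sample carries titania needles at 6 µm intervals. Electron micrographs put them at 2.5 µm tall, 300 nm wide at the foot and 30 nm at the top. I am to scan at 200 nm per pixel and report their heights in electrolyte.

A 30 nm top on an almost untapered shaft gives the open barrel very little to sense. For height H, the wall's departure from vertical is arctan[(foot width − top width)/(2H)], here arctan(270/5000), or about 3°. With the top smaller than both aperture and pixel, most hops near a needle will pass beside it. Ions will keep flowing until the probe nears the support.

The carbon electrode does not help, because the ion current alone decides where we stop. I could lose the full 2.5 µm, leaving no broadened peak to deconvolve. A denser raster would improve my chance of meeting a top, but the sides would stay just as hard to detect.

I need to aim the aperture more toward those sides. First I will incline both the probe and its hopping direction to θ = 40° above the support. Clearing an isolated needle then takes more than H/sin θ, roughly 3.9 µm, so I will start with 5 µm hops. I estimate a blind zone of H/tan θ, about 3 µm, behind each needle, and will rotate the sample for a second pass.

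Next comes processing. The steplike raw profiles need slope correction and rotation into the support's frame. If w runs back up the probe and u is its upward perpendicular, the height to report is w sin θ + u cos θ. The reconstructed shapes and intervals should agree with the micrographs. My noise estimate must come from a calibration grid scanned at 40°, because the upright value may be optimistic.

This effect has not been mapped well enough to give a threshold angle, and our bulky probe might brush the shafts. I will rehearse on a spare, verified array with the intended aperture, setpoint and pixel spacing, then look for bent or snapped needles before mounting the catalyst.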